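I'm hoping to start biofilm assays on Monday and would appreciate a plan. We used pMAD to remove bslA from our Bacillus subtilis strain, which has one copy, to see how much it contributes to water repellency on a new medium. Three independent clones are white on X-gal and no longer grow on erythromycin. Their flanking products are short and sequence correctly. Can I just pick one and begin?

Keep all three, and first show that bslA is absent from their entire genomes. Construction with pMAD can leave a copy at another locus despite a single-copy parent, and none of your tests would see it. If expressed, it could preserve repellency and hide the gene's contribution. Evidence for such copies is limited and their frequency is unknown, but checking is cheap.

Streak for single colonies today, then prepare DNA. Make sure your flanking primers lie outside the homology arms, and run a backbone PCR to confirm plasmid loss.

Most importantly, order two primers that both bind within the DNA you removed. Stay clear of the arms, any retained coding ends and sequence shared with the paralog yweA. Test the candidates beside parental DNA and a water control, and amplify an unrelated locus from each candidate preparation.

Begin Monday's assays with clones that give no bslA product, provided the parent and unrelated locus amplify and water stays blank. Restreak any positive clone and retest fresh DNA, since contamination or mixed cells also give bands. Discard it if it remains positive.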